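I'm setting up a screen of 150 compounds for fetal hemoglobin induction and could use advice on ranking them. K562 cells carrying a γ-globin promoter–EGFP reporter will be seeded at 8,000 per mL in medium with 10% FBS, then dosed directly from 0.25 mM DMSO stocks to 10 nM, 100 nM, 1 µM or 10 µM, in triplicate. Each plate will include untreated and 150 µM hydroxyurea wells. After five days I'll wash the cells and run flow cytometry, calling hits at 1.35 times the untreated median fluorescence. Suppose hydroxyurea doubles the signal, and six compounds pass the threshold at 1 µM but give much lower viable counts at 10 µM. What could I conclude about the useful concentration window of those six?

Treated wells differ from untreated wells in solvent as well as compound. Reaching 10 µM directly from a 0.25 mM stock is a 25-fold dilution, which leaves 4% DMSO. The 1 µM wells contain 0.4%, and the two lower doses contain 0.04% and 0.004%. Solvent effects cannot cancel, because DMSO rises with dose and is absent from the untreated reference.

K562 cells generally tolerate a few tenths of a percent, but growth commonly suffers at roughly 1 to 2%. Five days in 4% should severely suppress proliferation and probably kill many cells, which is enough to explain the low counts without any compound toxicity. The telltale pattern would be low counts at 10 µM across nearly all 150 compounds, including inactive ones. Fluorescence from the surviving cells would also be unreliable.

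DMSO could additionally alter erythroid differentiation and reporter output at 1 µM. At 0.4%, that effect is probably modest, and if solvent alone produced a 1.35-fold rise, most of the library should pass. With only six passing, they remain credible candidates, particularly if they stand well above the plate median at that dose. The hydroxyurea response shows that the reporter works but does not control for solvent.

The six therefore show provisional activity at 1 µM, but the upper limit of their useful window cannot be determined. The loss of cells at 10 µM is most likely caused by DMSO, masking whatever toxicity the compounds have. Stocks of 10 mM, serially diluted in DMSO, would allow 0.1% solvent in every well, including vehicle and hydroxyurea controls. Hits should be called against that vehicle control and ranked by the separation between induction and loss of viable cells in a finer dose series. If only the present stocks are available, dosing should stop near 1 µM, with all wells matched to 0.4% DMSO.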